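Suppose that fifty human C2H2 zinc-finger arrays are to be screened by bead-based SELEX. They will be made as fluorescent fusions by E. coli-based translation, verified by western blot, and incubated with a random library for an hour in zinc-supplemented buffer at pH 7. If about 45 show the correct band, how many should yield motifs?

Zinc loss during binding is the familiar worry, but the buffer provides for it.

The weak point is that verification shows only that the material exists. Structure can persist where function is lacking, so counting structures overestimates performance. In ageing mutant flies, for example, a membrane stain shows full-length nerves even as their synapses degenerate. Here the blot displays the polypeptide, while saying nothing about its grip on DNA. A forecast of 45 would be much too high, and the shortfall might be blamed on the arrays themselves.

Expect about five. This figure is empirical and approximate, as are the alternatives: about eight from human cell lysate, and 25 to 30 from wheat germ extract. The reason for the ranking is unknown. Make the arrays in wheat germ, using an SP6 vector with N-terminal eGFP and 5 µL of reaction per selection per cycle. Count a preparation as successful only when it reproducibly enriches a motif.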